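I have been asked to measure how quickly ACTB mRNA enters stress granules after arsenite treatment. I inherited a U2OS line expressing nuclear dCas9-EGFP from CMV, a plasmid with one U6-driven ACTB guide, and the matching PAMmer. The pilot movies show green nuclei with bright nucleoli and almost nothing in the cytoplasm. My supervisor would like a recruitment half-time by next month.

Most people would try a new spacer first, but that would leave the likely problem, too little guide, untouched. Unloaded dCas9 collects in nucleoli, and one cassette can fail to supply a CMV line even for abundant ACTB. A half-time fitted now could simply describe background. I will put six complete cassettes on one plasmid, each with its own U6 promoter, the same spacer, scaffold and terminator, and deliver it with the PAMmer. If possible, I will also lower dCas9 using Tet-On. Kinetics can wait until cytoplasmic labeling exceeds a six-copy non-targeting control.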